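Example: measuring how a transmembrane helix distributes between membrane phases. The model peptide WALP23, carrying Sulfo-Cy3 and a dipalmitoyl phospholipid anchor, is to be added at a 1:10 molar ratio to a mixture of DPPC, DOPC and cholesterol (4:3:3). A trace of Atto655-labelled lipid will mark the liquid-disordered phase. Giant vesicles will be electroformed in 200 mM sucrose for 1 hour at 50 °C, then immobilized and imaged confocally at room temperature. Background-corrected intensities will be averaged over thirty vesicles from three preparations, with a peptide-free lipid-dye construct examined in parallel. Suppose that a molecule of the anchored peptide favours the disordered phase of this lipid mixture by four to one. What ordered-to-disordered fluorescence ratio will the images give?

A fourfold preference for the disordered phase gives an ordered-to-disordered ratio of 0.25, provided that each molecule is equally bright in both phases and leaves the membrane unchanged. Both conditions depend on what surrounds the peptide.

At 50 °C, a peptide diffuses through a largely mixed bilayer with only ten lipids per helix. On cooling, domains form and it usually enters the disordered phase, where it becomes more crowded still. With comparable phase areas, a rough estimate is one helix per six lipids there, placing dyes about 2 to 3 nm apart on each face. Under illumination, an excited Sulfo-Cy3 is then well within energy-transfer range of several neighbours, and its excitation can migrate to weakly emitting dye pairs. Sulfonation reduces stacking but is unlikely to prevent quenching at this density. Dyes in the ordered phase are about twice as far apart and are quenched less. A mere twofold difference in brightness would turn 0.25 into 0.5, and that is plausible here.

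The helix also meets other helices constantly. WALP23 is normally well dispersed when dilute, but clustering becomes credible at this loading, adding to quenching and possibly altering partitioning. Even without aggregates, so much peptide and saturated anchor will shift the compositions of the phases. The size and direction of that shift are less predictable. Neither the Atto655 marker nor the peptide-free construct tests the brightness of the crowded peptide.

The images will therefore most likely give a ratio above 0.25, understating the disordered preference because the richer phase is more strongly quenched. Something around 0.4 to 0.7 is a rough guess, and the exact value cannot be calculated from the information given. The peptide should be reduced to about 1:1000, with a dilution series confirming that the ratio has stopped changing. Diluting labelled with unlabelled peptide at a fixed 1:10 loading would separate quenching from membrane perturbation.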